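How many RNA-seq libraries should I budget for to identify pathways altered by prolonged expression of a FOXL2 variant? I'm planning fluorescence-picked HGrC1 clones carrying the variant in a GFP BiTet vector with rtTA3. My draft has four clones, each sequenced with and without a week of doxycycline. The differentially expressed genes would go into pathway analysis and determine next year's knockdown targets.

Settle the comparison before ordering libraries. HGrC1 was made with Tet-Off immortalization, and clones like yours can produce their transgene without doxycycline, probably through resident tTA, although selection for leak may play a part. If both arms express the variant, its real targets could cancel out, leaving you to rank pathways on noise and drug effects. More replicates would not repair that.

Run a small transfection now, with and without doxycycline in tetracycline-free serum. Measure vector-derived FOXL2, using parental cells for background, and inspect the untreated amount before converting anything to fold change.

If expression starts low and rises strongly, verify that in all four clones. Your eight libraries then make sense, with treated and untreated GFP-only samples added to account for doxycycline itself.

If expression starts high, a comparison between lines is workable for a question about prolonged exposure, though no clone will supply its own off state. Confirm the variant's expression and spend those eight libraries on four variant clones and four GFP-only clones, all selected and cultured alike.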